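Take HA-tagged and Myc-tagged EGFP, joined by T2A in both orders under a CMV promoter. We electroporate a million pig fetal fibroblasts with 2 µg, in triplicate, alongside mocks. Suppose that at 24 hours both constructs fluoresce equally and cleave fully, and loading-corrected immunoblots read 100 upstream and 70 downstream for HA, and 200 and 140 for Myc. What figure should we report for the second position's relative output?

Let's write down what each comparison holds constant. HA upstream comes from one construct and HA downstream from the other, giving 70/100. Myc gives 140/200, with the constructs reversed.

Could the tags affect EGFP expression differently? They could, and the antibodies may also differ in sensitivity, but we compare each tag only with itself, so those factors cancel. We would need a tag effect that depends on position, and it would have to be the same for two different tags to give this agreement. That is unlikely.

Unequal delivery wouldn't cancel within either ratio, but it would push the two in opposite directions. A 20% excess of one construct would give about 0.58 and 0.84. Our matching ratios and equal fluorescence argue against that.

What the swap cannot cancel is that the upstream protein keeps the T2A tail, while the downstream one starts with proline. These ends could alter turnover, but EGFP is long-lived, and its half-life would have to change substantially to open a 30% gap within 24 hours. Ribosomes failing to resume after T2A are the likelier cause, and are compatible with full cleavage.

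We should report the second position as 70% of the first, measured as protein abundance at 24 hours.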